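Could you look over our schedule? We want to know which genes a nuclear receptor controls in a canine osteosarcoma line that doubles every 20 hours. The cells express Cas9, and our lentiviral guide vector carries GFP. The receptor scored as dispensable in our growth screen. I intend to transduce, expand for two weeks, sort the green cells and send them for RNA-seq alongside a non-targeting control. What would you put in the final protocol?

The most important change is to harvest around day 4. In a dividing, edited pool, a large response can appear on days 3–5 and vanish by about day 7. Cells with working receptor may take over, or the knockouts may compensate. Green cells carry a guide but are not all null, and a growth screen can miss fitness effects, so neither makes waiting safe.

1. Pilot days 2, 3, 4, 5 and 7, each with its own controls. Allow about a day for guide expression, plus time for existing receptor to decay. Evidence for fading is narrow and labs' results are mixed, so check that it applies to your line.
2. At each harvest, measure frameshifts or receptor protein. Also divide the GFP-positive fraction by that of a parallel transduced culture lacking Cas9.
3. Pick the earliest reproducible response, before cells drop out. If you cannot pilot, use day 4, or day 2 should the receptor prove essential. A stable protein may need longer.
4. Use three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls.
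5. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2. Effects are diluted: if a fraction f of cells is null and a target changes r-fold in them, the pool changes about (1 − f + fr)-fold. With f = 0.4, a fourfold decrease looks like a 30% drop.
6. Confirm that fold changes correlate across guides, neighbouring days and an independent transduction. Even early targets may be indirect.
7. If the response fades, consult your measurements from step 2. Declining frameshifts suggest selection, whereas continued absence of protein suggests compensation.

Keep the two-week sample if the adapted state interests you. A short gene list from that sample alone would be inconclusive.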